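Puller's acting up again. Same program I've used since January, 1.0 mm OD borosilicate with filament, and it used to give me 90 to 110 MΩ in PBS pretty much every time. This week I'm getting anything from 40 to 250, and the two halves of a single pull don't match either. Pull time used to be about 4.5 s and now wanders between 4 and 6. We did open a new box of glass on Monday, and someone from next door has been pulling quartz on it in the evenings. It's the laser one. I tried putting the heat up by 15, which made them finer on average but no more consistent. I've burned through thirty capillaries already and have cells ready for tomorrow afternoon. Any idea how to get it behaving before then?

My first suspect is a dirty gold retro mirror, since quartz pulling leaves deposits that make heating uneven. With the power off, inspect it and clean it as the manual directs, gently because the coating scratches easily.

Then restore your original heat, check nobody has edited the program, warm up for 15 minutes and pull five each from old or borrowed glass and the new box. If only the new glass scatters, swap it and check its inner diameter.

If both scatter, clean the clamp grooves, check for worn pads and make sure both carriages glide freely. Persistently unequal halves suggest cable tension or laser alignment, which may need servicing.

Once pull times hold within about 0.2 s, pull tomorrow's batch before the quartz user arrives and store it covered. Otherwise, borrow a filament puller, which handles 100 MΩ borosilicate well.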